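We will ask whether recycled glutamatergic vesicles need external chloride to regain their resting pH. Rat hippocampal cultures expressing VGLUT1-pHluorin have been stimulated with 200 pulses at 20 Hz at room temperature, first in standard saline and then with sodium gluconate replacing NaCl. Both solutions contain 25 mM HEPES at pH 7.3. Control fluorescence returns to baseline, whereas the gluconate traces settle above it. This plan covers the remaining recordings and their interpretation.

The primary comparison will cross chloride, gluconate and methanesulfonate with 5 and 25 mM HEPES. Matching HEPES is insufficient because, in low chloride, the buffer trapped during endocytosis can set the final pH.

We will switch solutions just before recording and analyse boutons labelled by a luminal VGAT antibody separately. Traces will be scaled from zero at baseline to one at stimulus end, then fitted with F(t) = P + (1 − P)exp(−t/τ), leaving the plateau P free.

To separate acidification from retrieval, we will apply MES saline at pH 5.25 immediately after stimulation and fit the decay of protected fluorescence, imaged at 5 Hz. An unstimulated quench will provide background and exchange speed.

Only effects shared by both substitutes at both HEPES concentrations will be assigned to chloride. If less HEPES or methanesulfonate removes the plateau while slowing remains, we will conclude that chloride speeds acidification and the endpoint depends on buffering. Evidence for this pattern is limited, so a plateau in every low-chloride condition will prompt checks of retrieval, free calcium and a true chloride requirement.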